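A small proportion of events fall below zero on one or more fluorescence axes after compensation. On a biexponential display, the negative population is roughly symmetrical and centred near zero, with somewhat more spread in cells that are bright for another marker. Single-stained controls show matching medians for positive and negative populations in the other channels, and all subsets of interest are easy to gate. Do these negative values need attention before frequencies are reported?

No, these values are expected. Compensation subtracts estimated spillover from measurements that contain random noise, so some events with little true signal land below zero. The wider spread in cells bright for another marker is spillover spreading, and your matching medians indicate that compensation is correct.

Keep the biexponential display and make sure the negative gates include the events below zero, since clipping them would bias the frequencies. There is no need to adjust the matrix, and you can report the frequencies as they stand.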